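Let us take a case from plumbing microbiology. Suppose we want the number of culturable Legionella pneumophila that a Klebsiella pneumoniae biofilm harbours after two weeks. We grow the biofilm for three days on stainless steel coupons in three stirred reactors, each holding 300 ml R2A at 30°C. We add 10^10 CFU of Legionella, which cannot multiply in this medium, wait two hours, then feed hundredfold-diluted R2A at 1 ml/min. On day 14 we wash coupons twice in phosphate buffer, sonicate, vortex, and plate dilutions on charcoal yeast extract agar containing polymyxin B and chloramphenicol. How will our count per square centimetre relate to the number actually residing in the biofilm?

We would expect the count to approximate the culturable Legionella in the biofilm, since washing removes loose cells, sonication releases attached ones, and the antibiotics suppress Klebsiella. We take our Legionella strain to be chloramphenicol resistant, as this agar requires.

With so large an inoculum, could we merely be counting leftovers? Feeding 1 ml/min into 300 ml supplies one reactor volume every five hours, or about 67 in two weeks. That reduces 10^10 suspended, non-dividing cells to less than one in roughly five days. Cells shed later are also diluted away, and two washes leave little of that liquid behind. Some Legionella may attach directly to steel, but they arrive on a surface already colonised for three days, and any that remain belong to the attached community we want to count. Bare coupons would matter if we were asking whether Klebsiella is needed for persistence.

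We can therefore take colonies, corrected for dilution, plated volume and coupon area, as a fair estimate of the culturable residents, somewhat low because recovery and dispersal are never complete.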